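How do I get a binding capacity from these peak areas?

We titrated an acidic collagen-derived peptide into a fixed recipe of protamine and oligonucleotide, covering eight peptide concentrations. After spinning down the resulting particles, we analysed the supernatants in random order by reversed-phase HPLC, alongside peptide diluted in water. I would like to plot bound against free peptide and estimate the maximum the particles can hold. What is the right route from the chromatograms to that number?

Both axes depend on the free concentration, so fix a possible bias there before fitting. At high concentrations, and especially with little protamine around, acidic peptide can be incompletely eluted and turn up in the following chromatogram. In water standards, this lowers the slope, inflating free values and shrinking bound ones. The damage is greatest near saturation, where you subtract two large numbers. Your dilute samples may also have gained peptide from concentrated predecessors. More organic solvent may not solve it.

I would repeat the series with a uniform protamine spike.

**Prepare the vials.** Take out the particles first, or you may alter the binding you are studying. A reasonable start is spinning twice for two hours at 4 °C and roughly 21,000 g, changing tubes between spins. Make at least four calibration levels in water as independent pairs. To 190 µL of each calibrant and supernatant, add 10 µL of protamine at 1.5 mg/mL, contributing 75 µg/mL regardless of what is already there.

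**Run them.** Elute from C18 with 0.075% TFA and approximately 3.5–66.5% acetonitrile across 15 minutes, recording at 215 nm. Put calibrants before and after the samples. The spike is acceptable only if mixtures stay transparent and protamine elutes separately. Should a precipitate form, try acidifying calibrants and separated supernatants first, then repeat the validation.

**Verify the spike.** Its basis is qualitative and confined to a single peptide and system. Inject the highest calibrant spiked and unspiked, each followed by a blank containing only protamine. Carry-over from the spiked vial should be negligible, and area should not change between 75 µg/mL and your maximum total protamine. If either condition fails, try spiking higher. Confirm that peptide added to an actual supernatant is recovered.

**Fit the data.** Use pre-spike calibration concentrations. Bound equals applied minus free, and percent loading is 100 × bound/applied. If bound levels off against free, that plateau estimates your capacity.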